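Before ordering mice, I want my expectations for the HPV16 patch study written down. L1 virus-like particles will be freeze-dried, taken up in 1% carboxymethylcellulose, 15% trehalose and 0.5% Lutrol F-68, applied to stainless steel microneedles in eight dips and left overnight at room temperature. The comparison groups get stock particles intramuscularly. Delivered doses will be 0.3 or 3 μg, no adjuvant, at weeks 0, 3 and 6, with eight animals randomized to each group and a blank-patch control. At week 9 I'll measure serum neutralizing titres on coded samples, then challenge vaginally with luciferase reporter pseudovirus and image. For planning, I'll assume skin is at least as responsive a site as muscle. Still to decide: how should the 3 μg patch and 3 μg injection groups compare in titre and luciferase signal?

L1 particles are highly immunogenic without adjuvant because their repetitive surface cross-links B cell receptors efficiently. Three 3 μg doses should put mice near the top of the dose-response curve, and the doses are matched as delivered.

Only the patch antigen is dried, so could damage to conformational epitopes handicap that group? The freeze-drying step is the least protected, since trehalose comes afterwards, but mature particles are stabilized by disulfide bonds, and the main neutralizing epitopes survive even on free pentamers. During coating, trehalose forms a protective glass and the surfactant limits damage at interfaces. To change the outcome, processing would have to destroy most of the antigen, which is unlikely. Even losing half would leave 1.5 μg per dose, and after two boosts that difference would probably be lost in mouse-to-mouse variation. Any modest loss would be more visible at 0.3 μg.

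The challenge is less discriminating still, because antibody levels far below those expected here can block vaginal pseudovirus infection. Once both groups exceed that threshold, a higher titre cannot lower the signal further.

I expect both 3 μg groups to have high, comparable neutralizing titres, roughly 10^3 to 10^4 or above depending on the assay, with the patch within a few-fold of injection and possibly higher. Luciferase signal should be at or near background in both, with no meaningful difference between them, while blank-patch mice give a strong signal.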